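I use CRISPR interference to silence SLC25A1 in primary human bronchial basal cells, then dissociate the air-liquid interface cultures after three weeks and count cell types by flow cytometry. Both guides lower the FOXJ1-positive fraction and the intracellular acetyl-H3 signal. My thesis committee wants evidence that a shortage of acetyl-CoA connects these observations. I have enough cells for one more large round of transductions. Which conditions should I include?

Most people would first overexpress ACSS2 and feed acetate. In these cells, expect that to leave you with no recovery and probably even fewer ciliated cells, although ACSS2 raises total acetyl-CoA. Acetyl-CoA made from acetate seems unable to do the job of the supply that ACLY makes from citrate. Spend most of your cells on repairing the citrate route.

1. Put SLC25A1 back, using a construct your guides cannot silence. Compare wild type with transport-dead R282H at similar protein levels. Recovery with wild type alone implicates transport.

2. Supply citrate together with a way into the cell. Basal cells barely express the plasma membrane transporter SLC13A5, so introduce it and grow the cells with and without added citrate. Verify that intracellular citrate rises. Expect partial recovery from the combination and none from the transporter alone.

3. Silence ACLY in parallel to see whether blocking citrate cleavage gives the same defect.

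4. Keep ACSS2 as a separate question about the source of acetyl-CoA. Run neither addition, enzyme only, acetate only and both, under control and SLC25A1 guides. Check your medium first, because around 2 mM acetate may already be saturating.

5. Harvest spare inserts about two days after airlift for FOXJ1 promoter accessibility and H3K27 acetylation. Your acetyl-H3 stain cannot tell you what is happening at that gene.

6. At three weeks, supplement the flow counts with FOXJ1 mRNA and ciliated area on intact inserts. Count goblet cells to detect a general differentiation block.

Citrate rescue and a matching ACLY defect would support dependence on the citrate route even if acetate makes matters worse. Present separate acetyl-CoA pools to your committee as an inference, since excess ACSS2 could itself be harmful. The control-guide cultures will help you check that.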